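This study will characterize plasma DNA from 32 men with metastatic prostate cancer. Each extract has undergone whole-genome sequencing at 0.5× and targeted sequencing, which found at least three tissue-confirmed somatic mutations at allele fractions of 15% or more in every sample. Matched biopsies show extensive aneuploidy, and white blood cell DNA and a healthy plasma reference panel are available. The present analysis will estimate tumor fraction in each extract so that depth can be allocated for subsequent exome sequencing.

The conventional approach takes ichorCNA estimates at face value and checks them against doubled allele fractions, a practice that becomes unreliable when mutations are scarce or undetected. Estimates may then rest on a plateau near 5% or fall to zero, and a single negative locus may hide considerable tumor DNA. Every extract here carries several confirmed mutations at 15% or more, placing tumor content in the tens of percent. The conventional approach will therefore be used, without a dedicated floor measurement or fragment length model.

1. Reads will be aligned, filtered for duplicates and low mapping quality, and counted in 1 Mb windows. Libraries failing routine quality checks will be repeated.

2. Counts will be corrected for GC content and mappability and normalized to the healthy panel. Tumor fraction will be fitted on the autosomes with standard ichorCNA settings and starting ploidies of two and three.

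3. An analyst will review each fit beside the matched biopsy. Any selection of an alternative solution will be documented with its reason.

4. Each estimate will be compared with twice the median allele fraction of clonal heterozygous mutations in diploid regions, where available. Mutations elsewhere will be interpreted using local copy number. Large discrepancies will prompt checks of sample identity and ploidy.

5. Exome depth will be chosen to give an expected 20 mutant reads for a clonal heterozygous variant at a diploid site. The required unique depth is 20 divided by half the tumor fraction, so an extract at 40% will receive 100×. Subclonal variants will have less support at that depth.

6. The final table will list tumor fraction, ploidy, the mutation-based comparison and assigned depth for each participant. All estimates that pass review will be reported as quantitative values.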